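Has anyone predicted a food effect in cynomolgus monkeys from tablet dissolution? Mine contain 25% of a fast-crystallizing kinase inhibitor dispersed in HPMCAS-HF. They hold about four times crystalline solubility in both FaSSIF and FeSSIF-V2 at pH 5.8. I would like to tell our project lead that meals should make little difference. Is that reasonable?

Repeat the fed test at pH 5.0, 5.5, 5.8 and 6.0 first, changing nothing else. Fed monkeys reportedly cover that intestinal range, and HF can release well at 5.8 yet hardly dissolve just below it. Load at least twice each medium's crystalline solubility, stir at 75 rpm for five hours, and check the leftovers for crystals. If supersaturation vanishes at 5.0–5.5 and crystals appear, while a crystalline control is unaffected by pH, tell your lead that meals may reduce and greatly delay exposure. Support for this prediction is limited, so confirm it with fed and fasted dosing.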